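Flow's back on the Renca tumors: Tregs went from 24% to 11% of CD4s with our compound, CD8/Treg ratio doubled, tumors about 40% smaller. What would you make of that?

That looks encouraging and fits relief of Treg suppression, but it doesn't yet show that Tregs explain the smaller tumors. The Treg drop alone would roughly double the ratio, so CD8s may not have changed. I'd check these in order:

1. Calculate Tregs, conventional CD4s and CD8s per milligram, because conventional CD4 expansion also lowers the Treg percentage. Check Foxp3 intensity too, since dimmer staining can mimic cell loss.
2. Plot Treg frequency against tumor weight within each group, as smaller tumors can have different infiltrates. Next time, harvest five or six mice per arm after three to five days of dosing, before sizes diverge.
3. Stain spleen and draining nodes to see whether the loss is systemic, which would raise autoimmunity concerns. Add Ki-67, granzyme B and restimulated IFN-gamma to assess tumor CD8 function.
4. Repeat vehicle and compound with and without CD8 depletion, using about ten mice per arm and 200 µg of antibody twice weekly. If efficacy survives confirmed depletion, look at direct effects on Renca or other immune effectors.

An early fall in Treg numbers plus CD8-dependent efficacy would make a good case for trying an anti-PD-1 combination.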